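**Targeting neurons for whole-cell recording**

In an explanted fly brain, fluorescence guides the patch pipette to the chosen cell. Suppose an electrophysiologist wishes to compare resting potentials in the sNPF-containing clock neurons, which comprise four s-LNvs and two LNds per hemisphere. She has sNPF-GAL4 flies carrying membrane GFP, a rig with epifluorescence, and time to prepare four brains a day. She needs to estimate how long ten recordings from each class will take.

Her schedule depends chiefly on how often the driver makes a target visible. Drivers can reproduce a gene's pattern incompletely, and sNPF-GAL4 seldom marks these neurons. Even antibody-stained 40xUAS-mCD8::GFP reveals roughly none in females and less than half a cell of each class per hemisphere in males. Live fluorescence is unlikely to improve on that.

Before reserving the rig, she should stain a few brains of each sex around ZT20, locate the neurons with Timeless and PDF, and count those containing GFP. Mushroom body fluorescence verifies the preparation. This check matters because the available evidence is slight and applies to one line.

Finding k cells takes about k/(2rf) brains, where r is labeled cells per hemisphere and f is the usable fraction of hemispheres. Assuming r = 0.25 and f = 0.5, merely seeing ten cells of one class takes forty brains, or ten working days, before any failed seals. A different driver, checked in the same way, is usually the practical choice.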